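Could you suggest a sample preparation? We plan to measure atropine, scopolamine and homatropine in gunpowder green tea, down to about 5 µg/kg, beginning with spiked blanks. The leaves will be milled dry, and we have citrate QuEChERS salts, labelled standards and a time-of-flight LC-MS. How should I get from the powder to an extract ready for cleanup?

Think first about what you will throw away. Whenever a method divides a sample and keeps one part, anything with an affinity for the other part is underreported. Microscopists meet this with zinc-induced bundles of the protein vimentin, which look scarce on electron microscope grids, probably because they attach poorly or rinse off.

If you follow pesticide practice and wet your tea, you will be discarding a water layer. Citrate holds it near pH 5, where your alkaloids are charged and probably tend to stay behind. Added water markedly reduces their signal in spiked tea, which could put your target out of reach.

So leave the water out. Give 2.5 g of powder its labelled standards and 20 mL of acetonitrile, vortex for a minute, and shake for 30 minutes. Add 1.6 g of salts, vortex again, and spin at 3,600 × g for five minutes. Adopt soaking only if uncorrected peak areas from your own tea, extracted both ways, favour it.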